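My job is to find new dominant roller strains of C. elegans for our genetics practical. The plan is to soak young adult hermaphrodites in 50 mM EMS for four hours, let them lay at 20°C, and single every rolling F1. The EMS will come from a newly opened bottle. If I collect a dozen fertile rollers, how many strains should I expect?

Stale mutagen is the obvious worry, but a new bottle takes care of that. I am less comfortable about choosing animals by their bodies, soon after treatment, when what I need is in their germ cells. Chemical damage can pass through several rounds of copying before it becomes a permanent sequence change. If an embryo has begun dividing by then, only some of its cells get the change.

My adults' gametes will have almost no time before fertilisation. A mutation could therefore arise in the F1 cells that make cuticle and miss the germline. That is probably why dominant candidates from treated adults mostly fail to breed true. I should expect only a small minority of my dozen to found strains, and possibly none.

So I'll give the EMS at about L2, while the parent's germline has many divisions ahead. I'll hatch bleached eggs overnight without food, feed them for 16–24 hours at 20°C, and treat when they are about a third of adult length, with no vulval crescent. Nearly all fertile candidates should then transmit. I'll spread the parents over many plates, single several rollers per positive plate, and keep one line from each, once I've seen rollers in its F2.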